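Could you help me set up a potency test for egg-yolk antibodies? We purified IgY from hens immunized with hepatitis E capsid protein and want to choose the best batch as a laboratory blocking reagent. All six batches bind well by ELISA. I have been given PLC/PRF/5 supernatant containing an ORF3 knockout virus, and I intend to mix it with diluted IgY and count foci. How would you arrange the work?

Strip the virus with deoxycholate before it meets your IgY, just as you would a wild-type stock. The knockout leaves PLC/PRF/5 cells about as abundantly as wild type and remains quasi-enveloped. With its capsid covered by lipid, even your best batch could seem useless.

Bring the clarified supernatant to 1% sodium deoxycholate and leave it at 37°C for 2 hours, reserving a mock-treated sample. Use a 50 kDa polyethersulfone concentrator at about 3,300 × g for 10 minutes and save what stays above the filter. Put plain medium through the same process, and exchange the buffer further if it damages your cells.

Next, measure the infectious titer again. Try about 100 focus-forming units per well with fourfold IgY dilutions, allowing 1 hour at 37°C before inoculation. Include nonimmune IgY and compare the concentrations that halve the foci.

This behavior is documented for only one strain, so first try known positive and negative sera on both samples. Expect the positive to neutralize clearly only after stripping. Your chosen reagent may likewise fail to block enveloped virus.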